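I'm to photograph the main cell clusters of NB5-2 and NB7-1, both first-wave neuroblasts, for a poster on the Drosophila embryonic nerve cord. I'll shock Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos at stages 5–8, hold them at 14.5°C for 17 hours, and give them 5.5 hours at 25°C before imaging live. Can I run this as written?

Dim fluorescence after the cold is already addressed by the rewarming step.

I am relying on a single pulse, which can skew a sample when its targets become responsive at different times. Flybow appears to recombine after delamination, often after a neuroblast's first division. That is why broad surveys need a stage 11 cohort as well, and why first-born cells go missing.

But losing a lineage that way requires it to delaminate late. Both of mine are in the first wave, for which stages 5–8 are the recommended window, and a main cluster is recognizable without its oldest cells. I'll go ahead with one cohort, collecting for an hour at 25°C and starting with 28 minutes at 37°C, about three hours after laying.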